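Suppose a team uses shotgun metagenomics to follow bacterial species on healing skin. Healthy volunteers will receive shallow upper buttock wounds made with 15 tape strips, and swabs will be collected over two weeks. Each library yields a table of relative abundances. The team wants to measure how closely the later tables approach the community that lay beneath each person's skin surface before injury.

A library's bacterial reads come from skin DNA, in amount S with composition p, and contaminant DNA, in amount C with composition q. The observed profile is approximately (Sp + Cq) / (S + C).

Bacteria mostly inhabit the outer layers, so stripping reduces S while C stays roughly constant. By about 15 strips, S is typically undetectable and the profile approaches q, whatever the sequencing method. Even fully recovered skin would look distant from that reference.

The reference must therefore be the deepest layer where S clearly dominates, at around 10 strips, while the wound stays at 15. Support for these counts differs among labs, so compare 16S qPCR loads at 0, 5, 10 and 15 strips with blanks, and confirm that your chosen depth yields usable libraries.

Swabbing may itself lower S and alter p, so sample every patch only once. Place separate 0-, 5- and 10-strip baselines on one buttock, and one wound per visit on the other. Finally, since p is personal, calculate weighted UniFrac against each volunteer's own surface and deep profiles.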